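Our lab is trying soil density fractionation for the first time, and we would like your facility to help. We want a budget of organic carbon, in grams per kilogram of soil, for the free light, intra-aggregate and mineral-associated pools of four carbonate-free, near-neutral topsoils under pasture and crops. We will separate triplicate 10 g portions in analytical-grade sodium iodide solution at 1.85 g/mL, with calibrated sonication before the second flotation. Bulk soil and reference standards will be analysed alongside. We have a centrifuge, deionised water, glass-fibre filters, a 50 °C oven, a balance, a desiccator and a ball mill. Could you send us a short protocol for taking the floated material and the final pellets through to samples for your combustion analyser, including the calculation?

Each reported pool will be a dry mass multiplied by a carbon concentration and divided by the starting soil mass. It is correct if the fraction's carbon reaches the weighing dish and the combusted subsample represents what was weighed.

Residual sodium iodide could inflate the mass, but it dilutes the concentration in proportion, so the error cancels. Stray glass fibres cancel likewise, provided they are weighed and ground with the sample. Carbon poured away before weighing does not cancel, and rinsing the pellet invites that loss. The iodide solution leaves the clays sodium-saturated. Lowering the salt concentration then favours dispersion of fine particles and dissolution of their organic coatings, and even a clear supernatant can carry dissolved carbon. Washing thus risks a low mineral-associated result to remove a residue that the calculation already handles.

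The recommended protocol is to aspirate the final liquid thoroughly and leave the pellet unwashed. Transfer it to a tared dish, retaining any water used to move it. Rinse the two coarse floated fractions on separate filters as usual and wash them into their own tared dishes. No acid treatment is needed, since carbonate is absent. Dry everything at 50 °C to constant mass, cool in the desiccator, weigh, and grind each fraction whole. Keep the vials sealed and desiccated so that the salt stays dry.

Submit a little of the sodium iodide to verify that it contributes no carbon, and tell us which samples contain it so that a halogen trap can protect the analyser.

For each pool, multiply percentage carbon by ten and by the dried fraction mass, salt included, then divide by the dry starting soil mass. This gives g/kg soil. Report the three pools and their summed recovery against bulk carbon.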